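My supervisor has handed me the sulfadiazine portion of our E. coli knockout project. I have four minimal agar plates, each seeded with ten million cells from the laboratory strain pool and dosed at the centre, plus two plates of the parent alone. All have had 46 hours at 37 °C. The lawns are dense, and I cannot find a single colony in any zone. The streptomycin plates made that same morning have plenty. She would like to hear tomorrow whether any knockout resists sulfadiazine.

Resistant cells inside a zone can remain partly inhibited, so they may surface days after the lawn is done. With sulfonamides, that can mean a week. Sulfadiazine is one, so my blank zones cannot answer her question yet. The streptomycin plates say nothing about this drug's timing, and my four replicates all share the same early reading.

I will photograph at 48 hours and return all six plates to the incubator, bagged against drying, until day seven. The parent plates must stay too, or I could mistake spontaneous mutants and fading inhibition for hits. A week is only a working figure, so I will count daily and check that the excess over the parent levels off.

Then I will sequence up to about 48 colonies per plate and keep genes seen at least twice. Each candidate gets an equally long retest, diluted 1:500 into parent, and should account for three or four of four zone colonies.

Tomorrow I will tell her that the result is inconclusive and give her the scoring date.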